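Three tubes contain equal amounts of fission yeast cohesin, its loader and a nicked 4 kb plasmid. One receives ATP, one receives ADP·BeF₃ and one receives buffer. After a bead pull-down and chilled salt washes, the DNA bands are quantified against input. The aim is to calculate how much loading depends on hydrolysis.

Incubate the washed beads for 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl before quantifying. To see why, let L be the fraction of DNA fully loaded, G the fraction enclosed in the cohesin–loader intermediate preceding hydrolysis, and B the background. Both enclosures resist cold salt, so cold recovery is C = L + G + B. Linearization empties both and cannot resolve the sum. Warm salt removes G while largely preserving L, leaving W ≈ L + B. Hence L ≈ W − B, with B taken from the warmed no-nucleotide sample. With the analog, G may account for everything above background.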